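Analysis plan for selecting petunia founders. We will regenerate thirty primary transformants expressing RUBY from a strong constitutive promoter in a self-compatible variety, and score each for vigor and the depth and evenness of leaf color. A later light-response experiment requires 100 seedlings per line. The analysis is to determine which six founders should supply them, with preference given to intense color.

Selection will rest on survival and seed set before color. In lettuce, vigorous, uniformly dark RUBY regenerants can be nearly seedless, although petunia could behave differently. We will record survival by color class. At first bloom, on a few dark plants and green neighbors, we will self about ten flowers each and give ten wild-type pollen, then count filled seeds per tagged flower at ripeness. Paler lines will be retained meanwhile. A dark founder will advance only if its own seed set supports 100 seedlings; otherwise, a fertile paler line will replace it.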